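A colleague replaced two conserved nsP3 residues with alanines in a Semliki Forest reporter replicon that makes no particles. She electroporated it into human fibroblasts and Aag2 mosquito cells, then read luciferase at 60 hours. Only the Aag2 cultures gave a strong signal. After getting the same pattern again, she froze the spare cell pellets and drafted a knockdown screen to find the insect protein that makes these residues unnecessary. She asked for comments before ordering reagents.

The screen should wait until she has sequenced those pellets. Her proposal assumes that the RNA in Aag2 cells still encodes both alanines. Yet a rare revertant can outgrow a crippled replicon inside a cell and dominate the signal by 60 hours. If that happens in only one host, a shared requirement looks host-specific, however reproducibly.

She should extract RNA, remove DNA, and amplify the mutated region by RT-PCR, alongside the input transcript and a control lacking reverse transcriptase. Replicon RNA must be well above a polymerase-dead control, or leftover input could mask the answer. She should then read the chromatograms themselves, estimating the wildtype share at each altered base as its peak height over the total.

If that share has grown, her luciferase values do not measure mutant fitness. She should repeat with a newly isolated, verified clone, because stray wildtype can mimic reversion. If the alanines remain, she should sequence the remainder for compensatory changes and compare early kinetics. She should also check whether fibroblasts simply amplify wildtype less well before pursuing an insect factor.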